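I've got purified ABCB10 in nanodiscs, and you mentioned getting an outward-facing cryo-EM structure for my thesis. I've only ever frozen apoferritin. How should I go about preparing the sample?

I'd use the hydrolysis-deficient E659Q mutant with Mg-ATP, since wild-type ABCB10 can stay inward-facing even with ATP analogues bound. If your prep is wild type, try 5 mM Mg-ATP plus 1 to 2 mM freshly boiled orthovanadate for 15 minutes at 37 °C while you make the mutant, though vanadate leaves some transporters mostly inward-facing.

Confirm ATPase activity in wild-type discs first. On freezing day, run size exclusion in 20 mM HEPES pH 7.5 and 150 mM NaCl, without glycerol, and concentrate the peak to 1 to 4 mg/mL. Check homogeneity by negative stain. Incubate the mutant with 5 mM neutralised ATP and 5 mM magnesium chloride for 5 to 10 minutes at room temperature just before plunging.

Apply 3 µL to glow-discharged 1.2/1.3 holey gold grids at 4 °C and 100% humidity, and blot for 3 to 5 seconds. Freeze six to eight grids across two concentrations. You'll need thinner ice than apoferritin tolerates, and probably several rounds of screening.

Collect a small dataset and look for closed nucleotide-binding domains in the 2D classes before booking a long session, though only the 3D map will distinguish outward-open from occluded. If most particles remain inward-facing, incubate warmer with 10 mM Mg-ATP. For empty holes, concentrate further or apply sample twice. For preferred orientation, try fluorinated octyl maltoside at around 0.01 to 0.05%, or collect at a 30° tilt.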